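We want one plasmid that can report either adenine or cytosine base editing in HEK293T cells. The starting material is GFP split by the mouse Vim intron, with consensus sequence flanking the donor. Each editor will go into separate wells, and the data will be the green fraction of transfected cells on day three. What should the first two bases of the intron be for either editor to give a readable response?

Work backward from the condition for a green cell. The intact donor gives fluorescence, and in this construct so does every donor with one of its two bases substituted. Changing both turns fluorescence off, although that is not established for every combination.

Let m be the number of donor bases that differ from the canonical pair. A corrective edit lowers m by one. The obvious sensor goes from m = 1 to m = 0, but both states glow, so green does not identify editing. The useful transition is from m = 2 to m = 1.

Now assign the bases. Adenine editing produces guanine, which belongs at position one, so put adenine there. Cytosine editing produces thymine, which belongs at position two, so put cytosine there. With a guide that places its target in the editing window, either editor can now create a tolerated single mutant.

Clone the starting state, both products and likely bystander variants, since a neighboring exon edit can abolish the signal. Measure them without editor, and adopt the design once the start reads as background and both products are bright.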